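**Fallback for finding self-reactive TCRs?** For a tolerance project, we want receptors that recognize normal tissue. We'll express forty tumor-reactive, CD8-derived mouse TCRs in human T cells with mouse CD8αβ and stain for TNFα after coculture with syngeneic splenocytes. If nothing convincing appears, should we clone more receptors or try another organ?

**Best answer:** First ask what else must happen before a hit becomes visible, since every added condition can exclude real hits. Fungal mating assays that count colonies undercount fusion in certain mutants, probably because the fused cells fail to grow.

Your added condition is cytokine production, which probably needs more antigen than splenocytes may offer. You could discard exactly the receptors you want.

Retest the same forty for CD107a degranulation, which can be clear on splenocytes even when TNFα works well only against tumor. Use fresh and cultured splenocytes. Add the antibody at mixing, then brefeldin A plus monensin an hour later, and read at five hours. Keep reproducible CD107a positives regardless of TNFα, and confirm them by MHC class I blockade.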